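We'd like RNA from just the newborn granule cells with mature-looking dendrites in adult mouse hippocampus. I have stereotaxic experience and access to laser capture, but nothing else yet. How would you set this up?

I'd label dividing progenitors with a retrovirus encoding ChR2-YFP or eNpHR3.0-YFP, then laser capture from fresh-frozen sections. Plain or farnesylated GFP vanishes from thawed, unfixed sections, whereas these transmembrane fusions keep outlining dendrites, sparing your RNA from fixation. Use a direct fusion, with no 2A or IRES before the YFP, and remember that a working channel or pump could affect transcripts.

A Moloney-based CAG vector birthdates the cells and labels sparsely enough to separate their dendrites. Once you have biosafety approval, inject about 1 µl at 10^8 units/ml or higher into each dentate of 6 to 8 week old mice, roughly 2.0 mm posterior, 1.5 lateral and 2.0 to 2.2 deep from bregma. Running wheels increase the yield. Wait four to six weeks.

Cut at 10 to 12 µm and air dry for five minutes. Just before capture, dehydrate in 75%, 95% and 100% ethanol for 30 seconds each, then xylene for one minute. At 40×, select cells with branched dendrites reaching well into the molecular layer, accepting that sectioning will truncate some. Capture before they bleach and lyse within an hour.

Pool 100 to 300 somata per mouse, extract with DNase, and amplify with a low-input kit. Collect unlabeled granule cells for comparison, since tightly packed neighbours will contribute some RNA. Pilot one mouse first, unfixed, checking dendrite visibility on your own slides and capture scope, and YFP transcript enrichment.

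If virus is hard to get, Ascl1-CreERT2 crossed with Ai32 (ChR2-YFP) labels more cells, with looser birthdating, so keep tamoxifen low. Plain GFP needs light PFA fixation and an FFPE kit. If age can substitute for morphology, sorting gives better RNA. For full morphology with cleaner contents, find a Patch-seq collaborator.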